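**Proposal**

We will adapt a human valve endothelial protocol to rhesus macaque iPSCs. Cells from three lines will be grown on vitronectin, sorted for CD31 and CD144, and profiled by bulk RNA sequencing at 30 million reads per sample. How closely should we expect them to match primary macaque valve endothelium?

**Review**

Identity here rests on one staining rule, carried into a setting where nobody has surveyed what else it labels. Any other population that passes will lend its properties to the intended one. In macaque cortex, the pyramidal neuron stain SMI-32 also labels some probable interneurons, whose receptors can then be wrongly assigned to pyramidal cells.

In human valve cultures, CD31 and CD144 collect vascular endothelium too. I suspect the same in yours. If so, vascular transcripts will be high and endocardial ones diluted, and a mixture could be mistaken for poor differentiation.

The human remedy is to collect live CD144+ LEPR+ CLDN5− cells and set aside the vascular CLDN5+ cells. NPR3 is unsuitable because valve endothelium lacks it. These patterns need confirming in macaque, so inspect valve, chamber and vascular clusters separately in single-cell data, and test extracellular-epitope antibodies on unfixed macaque cells. Then pilot the split. If it transfers, qPCR should show more ADGRG6 and less PDGFB in the LEPR+ CLDN5− fraction, which is the one to sequence.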